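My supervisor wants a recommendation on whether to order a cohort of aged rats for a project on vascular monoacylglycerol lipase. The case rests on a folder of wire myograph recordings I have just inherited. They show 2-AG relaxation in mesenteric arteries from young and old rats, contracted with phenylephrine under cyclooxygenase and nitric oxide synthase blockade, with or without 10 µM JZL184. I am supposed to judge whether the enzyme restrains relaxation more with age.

Before comparing ages, I need to know what the gap between treated and control curves measures. JZL184 can relax these arteries by itself above about 300 nM, and these recordings used some thirty times that. An apparent age effect might just mean that older vessels lose tone more readily to the drug. Even equal starting tensions would not reassure me, since extra phenylephrine can mask that action. The order should wait while I do the following.

1. I will switch to 300 nM JZL184, with 30 nM MAFP in separate segments, allowing 40 minutes. Covalent inhibition accumulates, so these low levels can enhance 2-AG responses.
2. At each age, I will compare inhibitor alone with vehicle in contracted segments over a whole curve's duration. The ceiling rests on little evidence, so this is my essential check. If either age loses tone to the drug, I will reduce it for both.
3. I will record cumulative responses from 1 nM to 10 µM 2-AG. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
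4. I will compare the inhibitor's effect between ages, using pEC50 if all curves level off and area under the curve if they do not.
5. I will check that both inhibitors enhance 2-AG, because MAFP is unselective, and that neither enhances anandamide. Capsazepine at 3 µM should nearly eliminate the 2-AG response, confirming TRPV1 involvement.
6. Where enhancement is missing, I will try longer incubation or check inhibition before increasing the concentration. That means incubating arterial homogenate with 1 µM deuterated 2-AG for 20 minutes and measuring surviving 2-AG plus 1-AG by mass spectrometry. Little should survive without inhibitor.

I will recommend the cohort if an age difference holds at concentrations that leave tone alone.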